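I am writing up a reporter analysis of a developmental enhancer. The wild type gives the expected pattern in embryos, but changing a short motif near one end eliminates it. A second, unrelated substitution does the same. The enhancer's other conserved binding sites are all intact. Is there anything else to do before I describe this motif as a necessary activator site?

A few changed bases silenced everything even though the other sites remain. Those sites may need this input, or they may be held inactive by a damaged complex at the motif. Both of your substitutions could cause the same damage.

Find out by cutting from the nearby end past the motif and its neighbors, preferably to two different depths. Assay these beside wild type and both mutants, recording the fraction of transgenic embryos expressing, and where and how strongly.

If the cuts also reduce expression, you have support for activation, with the caveat that adjacent sites were lost. If expression persists, drop "necessary" and reverse a 50–80 bp segment spanning the motif, both mutated and unmutated, with alternative breakpoints. When both versions express, local disruption is favored. Nobody knows how common that is.

An active truncation can also mean that you removed an activator together with its repressor. Before ruling out activation, particularly if reversal restores nothing, mutate nearby sites alone and in your mutant background. A rise or recovery points to repression.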